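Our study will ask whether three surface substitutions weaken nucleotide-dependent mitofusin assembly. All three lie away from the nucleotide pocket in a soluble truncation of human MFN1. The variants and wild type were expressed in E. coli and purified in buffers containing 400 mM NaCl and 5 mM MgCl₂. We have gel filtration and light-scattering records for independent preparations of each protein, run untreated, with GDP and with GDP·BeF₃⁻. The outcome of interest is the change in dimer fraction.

The analysis depends on untreated protein being a valid baseline. That assumption fails for truncated MFN2 made in these buffers, because it carries host nucleotide and has largely dimerized before any ligand is added. It has to be prepared in high salt without magnesium until the last column. Our constructs are MFN1, which releases GDP much more readily and is suited to conventional purification. We will therefore analyze the existing records in the standard way.

First, we will assign monomer and dimer peaks from their light-scattering masses. We will integrate the refractive index signal and calculate the dimer mass fraction as dimer area divided by the sum of monomer and dimer areas. Aggregates will be reported separately.

For each preparation, we will subtract the untreated fraction from the fraction with GDP·BeF₃⁻, using the GDP run as a control for nucleotide addition. Comparisons will use matched loading concentrations, since association depends on concentration. Finally, we will report each variant's difference from wild type with a confidence interval, treating independent preparations as the replicates.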